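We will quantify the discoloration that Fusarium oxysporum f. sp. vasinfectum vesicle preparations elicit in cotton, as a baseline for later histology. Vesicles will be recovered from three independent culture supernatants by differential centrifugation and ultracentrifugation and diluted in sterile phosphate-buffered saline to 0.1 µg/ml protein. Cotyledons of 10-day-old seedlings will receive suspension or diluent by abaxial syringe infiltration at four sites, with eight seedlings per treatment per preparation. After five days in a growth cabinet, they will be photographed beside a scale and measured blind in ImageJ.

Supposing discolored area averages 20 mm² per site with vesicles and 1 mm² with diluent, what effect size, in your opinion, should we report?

Report an increase of 19 mm² of discoloration per site over diluent at five days, alongside both means. Average the four sites within each seedling, calculate the treatment difference for each preparation, and derive a 95% confidence interval from those three differences. The absolute difference is more useful than a 20-fold ratio, which would swing widely with small changes in the control mean.

Syringe pressure, flooding and salt can injure cotyledons, but the controls receive the same saline by the same route and show only 1 mm² of discoloration. Infiltration injury is therefore small and already subtracted, so the additional 19 mm² is reasonably attributed to the vesicle preparations.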